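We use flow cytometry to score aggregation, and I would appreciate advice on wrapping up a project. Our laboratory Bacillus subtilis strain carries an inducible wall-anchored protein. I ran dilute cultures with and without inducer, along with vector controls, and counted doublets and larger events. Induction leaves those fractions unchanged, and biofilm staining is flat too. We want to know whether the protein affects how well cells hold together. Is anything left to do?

Yes, test them after packing. Your cytometer counts clusters that form in suspension and survive the fluidics, while staining requires surface attachment. Cohesion that needs sustained contact could escape both.

Match all cultures to OD600 0.5 and pellet 5 mL at 3,200 × g for five minutes. Crucially, leave both pellet and liquid in place, since resuspending for cytometry would discard the signal. Roll at 33 rpm, sampling the top for OD600 over two hours. If induction consistently delays clouding only in the expressing strain, that points to greater cohesion.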